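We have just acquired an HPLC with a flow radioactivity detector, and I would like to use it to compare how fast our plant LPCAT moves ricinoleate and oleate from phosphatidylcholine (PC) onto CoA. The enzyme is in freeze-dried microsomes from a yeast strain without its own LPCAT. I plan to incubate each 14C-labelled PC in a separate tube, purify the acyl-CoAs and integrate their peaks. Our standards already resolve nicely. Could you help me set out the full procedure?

Comparing acyl-CoA peaks alone would probably tell you that the enzyme prefers oleate even if it strongly prefers ricinoleate. Without BSA, yeast thioesterases hydrolyse ricinoleoyl-CoA about five times faster than oleoyl-CoA. BSA protects oleoyl-CoA but hardly helps ricinoleoyl-CoA, and an unlabelled acyl-CoA pool does not prevent the loss. Nearly all transferred ricinoleate becomes free acid, which your purification would discard before injection.

1. Check stability by incubating each acyl-CoA with empty-vector microsomes at your working BSA concentration.
2. Deliver 9 nmol labelled PC to microsomes containing about 40 µg protein. Add 200 nmol CoA, 1 mg BSA and 10 nmol unlabelled oleoyl-CoA in 100 µl phosphate buffer, pH 7.2. Incubate for an hour at 30 °C.
3. In parallel, run an empty-vector control and a reaction with dithionitrobenzoic acid (DTNB) in excess over free thiols. Simply omitting CoA is inadequate, because thioesterases regenerate it from the added oleoyl-CoA.
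4. Extract with acetic acid and chloroform/methanol. Keep both phases and the denatured BSA, which carries most of the acyl-CoA.
5. Separate the chloroform phase and count the free fatty acid. Thin-layer chromatography works, or you can use your HPLC once it resolves the acids from PC. This step supplies almost the entire ricinoleate signal.
6. Wash the aqueous phase and protein three times with chloroform. Saponify them together, acidify, extract, and separate and count the fatty acids to quantify acyl-CoA.
7. Convert peak areas to dpm per reaction, allowing for detector efficiency and the fraction injected. For each acyl group, calculate transfer = (acyl-CoA dpm + free acid dpm − empty-vector dpm)/specific radioactivity, and compare these totals.
8. Inspect the DTNB reaction. Scavenging CoA should reduce both products to traces. If free acid persists, suspect a phospholipase and do not credit that release to transfer.

The ricinoleoyl-CoA intermediate is inferred from CoA dependence and its rapid hydrolysis, so keep both checks. Repeat the stability test if you change host, purify the enzyme or try another unusual fatty acid.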